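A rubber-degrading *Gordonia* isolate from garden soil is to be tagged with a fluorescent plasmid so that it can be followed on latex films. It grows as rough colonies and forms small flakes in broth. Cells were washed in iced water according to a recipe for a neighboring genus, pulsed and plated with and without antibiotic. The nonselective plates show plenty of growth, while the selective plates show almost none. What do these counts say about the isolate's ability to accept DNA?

Calling the isolate untransformable would blame the organism for what may be a fault in its preparation. Consider how a count arises:

Colonies ≈ cells pulsed × fraction accessible to DNA × chance of uptake, survival and establishment × fraction plated.

A low count cannot distinguish between the two middle terms. Cells buried in flakes probably meet less DNA and an uneven pulse, and cold washing can worsen clumping in a susceptible actinomycete. Dividing by survivors does not fix this, because an entire flake grows into one colony.

It follows that you should try to change dispersion while holding everything else steady. Wash half of a culture on ice and half at room temperature, using water three times and 10% glycerol once. Look at both under the microscope, equalize their densities and give them identical chilling, DNA and pulses. For each, divide colonies by the product of DNA mass in micrograms and fraction plated.

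Adopt the warmer washes if they give fewer flakes and more transformants across independent cultures. That check matters because the benefit is known from one *Nocardia cholesterolicum* strain, and shielding remains only a likely explanation.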